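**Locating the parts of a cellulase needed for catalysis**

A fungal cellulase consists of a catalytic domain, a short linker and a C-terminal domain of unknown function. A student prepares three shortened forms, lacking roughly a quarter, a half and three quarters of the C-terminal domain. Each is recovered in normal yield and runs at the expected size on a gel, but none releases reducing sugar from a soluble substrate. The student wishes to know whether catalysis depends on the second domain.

The deciding experiment is to assay the catalytic domain by itself. Activity need not fall steadily as a protein is shortened. Cutting through a fold exposes surfaces that are normally buried, and the resulting fragment may disable its neighbor. Removing the fragment can then restore activity. Because all three shortened enzymes carry such a fragment, their agreement does not establish a requirement. Neither yield nor gel mobility demonstrates correct folding.

1. Locate the linker from structural predictions and related enzymes.
2. Place stop codons at several positions within it, since boundaries are uncertain. Prepare the second domain separately as well.
3. Assay equal molar amounts against intact enzyme and a mock preparation, under conditions that reveal weak activity.
4. Subtract the mock rate, plot percentage of intact activity against endpoint, and verify any recovery with fresh clones.

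An active catalytic domain shows that its neighbor is dispensable on this substrate, although it may matter on plant cell walls. Consistent inactivity favors a requirement, particularly if the isolated catalytic domain is demonstrably folded. Short alanine substitutions at conserved positions in the intact enzyme can then refine the conclusion.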